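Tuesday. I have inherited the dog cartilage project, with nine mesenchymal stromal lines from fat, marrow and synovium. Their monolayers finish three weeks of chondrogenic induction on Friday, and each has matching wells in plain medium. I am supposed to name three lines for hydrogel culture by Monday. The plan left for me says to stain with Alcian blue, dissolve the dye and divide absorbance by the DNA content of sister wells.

A well turns blue when dye binds material in the cells, material they have laid down around themselves, or both. Only the deposited part builds cartilage. So a line full of blue cells could match my best line in the plate reader and then make almost nothing in a gel.

Would the DNA correction save me? No, dye per cell still includes dye in the cell. Nor would the plain wells, if the cells only become stainable on induction. I need to see where the blue is before I dissolve anything.

On Friday I will stain at pH 1, have someone code the wells, and photograph at 10× and 20×, matching each brightfield view with phase contrast for the outlines. I will label fields unstained, intracellular, extracellular or mixed. Blue cell shapes with clear gaps are intracellular, whereas matrix runs between and past the cells. Clumps stay unresolved unless I see matrix at their edges, since piled cells look dark anyway.

A line passes only if its extracellular blue reproducibly beats its controls. Dark cells alone earn nothing. To order the passes, I will take the fraction of induced fields showing matrix and subtract the control fraction, calling anything within replicate scatter a tie. I will tabulate by tissue, without discarding a matrix producer for its origin or favouring a fast grower. Spare cells can go to COL2A1 and SOX9 measurements against one shared calibrator, as fold induction can flatter a line starting near zero.

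How far can I trust this? The score is unvalidated, and the support is qualitative, comes from horses and may not extend to ranking within a tissue. I will therefore check the gels at 28 days for safranin O, type II collagen protein, type I collagen and mineral, squeezing in one rejected line if possible. If Friday's blue proves overwhelmingly extracellular in all nine, I can extract after all.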